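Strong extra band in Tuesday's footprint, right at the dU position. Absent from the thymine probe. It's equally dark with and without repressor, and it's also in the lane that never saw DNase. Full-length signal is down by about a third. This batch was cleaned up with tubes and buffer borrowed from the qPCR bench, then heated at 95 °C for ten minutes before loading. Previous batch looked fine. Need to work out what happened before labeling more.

My best bet is uracil-DNA glycosylase (UNG) from the qPCR bench, where many master mixes contain it. It would remove the uracil, and ten minutes at 95 °C would break the resulting abasic site. That fits a dU-specific band that needs neither DNase nor repressor.

To confirm, I'll incubate some of the previous good probe for 30 minutes at 37 °C with fresh buffer, borrowed buffer, fresh buffer in a borrowed tube, and borrowed buffer plus the inhibitor Ugi. Purified UNG will be the positive control. Then I'll heat them all as on Tuesday and run a denaturing gel. Cleavage that Ugi blocks settles it. If the borrowed supplies are clean, I'll test the labeling reagents and carrier the same way, then label a little of the oligo stock to check for existing damage.

I'll discard this batch and repeat Tuesday's footprint. Gentler heating would only hide the problem, since uncut probe may still carry abasic sites that affect repressor binding.

For the next batch, I'll use fresh buffer, my own tubes and filter tips, and denature for two to three minutes at 90 °C in formamide loading buffer. Before footprinting, I'll heat one aliquot in 0.1 M NaOH and check it on a gel to reveal any hidden abasic sites.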